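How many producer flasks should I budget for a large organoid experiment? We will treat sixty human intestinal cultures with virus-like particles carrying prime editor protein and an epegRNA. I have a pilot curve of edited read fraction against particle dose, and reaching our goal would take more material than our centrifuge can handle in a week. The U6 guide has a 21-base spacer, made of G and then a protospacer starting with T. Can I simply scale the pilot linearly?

Revisit the spacer before budgeting. With short-lived particle delivery, that added G can reduce editing roughly three- to fivefold, probably partly through poorer guide loading, so your curve may overstate what you need.

Build two 20-mers, one retaining the T and one swapping it for G, with no further G from the vector. Evidence is limited to a few targets, so titrate both against your original at matched particle counts below saturation. From the best curve, calculate flasks as required particles per culture times sixty, divided by recovered particles per flask.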